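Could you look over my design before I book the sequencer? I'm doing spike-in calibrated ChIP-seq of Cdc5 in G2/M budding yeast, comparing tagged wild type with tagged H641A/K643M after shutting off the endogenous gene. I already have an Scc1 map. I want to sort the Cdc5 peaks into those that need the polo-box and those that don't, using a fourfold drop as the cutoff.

Add W517F/V518A/L530A and classify peaks with that allele, after checking its protein level. Your current mutant removes only the phosphate pincer, so expect cohesin peaks to fall twofold at most, roughly speaking. Your cutoff would label them independent, although they depend almost completely on the polo-box and phosphorylatable Scc1 serines. Flattening them requires altering the peptide-binding cleft, which W517F/H641A/K643M also does.

Include an untagged library and calculate (mutant − untagged)/(wild type − untagged) from calibrated enrichment at each peak. Consider other recruitment routes only where signal survives cleft disruption, as subtelomeric signal can.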